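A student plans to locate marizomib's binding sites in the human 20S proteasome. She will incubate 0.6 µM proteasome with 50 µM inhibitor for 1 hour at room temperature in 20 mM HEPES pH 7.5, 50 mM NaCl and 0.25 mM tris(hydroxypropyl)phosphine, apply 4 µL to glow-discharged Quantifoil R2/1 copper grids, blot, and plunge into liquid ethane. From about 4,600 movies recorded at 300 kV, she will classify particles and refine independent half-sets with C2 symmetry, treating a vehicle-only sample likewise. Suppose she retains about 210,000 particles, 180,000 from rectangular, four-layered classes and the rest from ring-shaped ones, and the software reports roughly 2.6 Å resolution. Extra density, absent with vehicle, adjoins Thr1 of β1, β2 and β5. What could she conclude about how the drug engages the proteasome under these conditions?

Density that appears only with drug, beside the catalytic Thr1 of β1, β2 and β5, indicates that marizomib engages all three types of active site.

About 86% of the particles are side views, which raises the question of whether preferred orientation has distorted the map. That would require a substantial range of missing directions. However, barrels lying on their sides can roll about their long axis, and views around that axis are enough to sample the whole structure. The roughly 30,000 end views add further coverage. A dataset dominated by end views would be troublesome, but this distribution is favourable. Nor would directional blurring create density at three catalytic residues only in the treated sample.

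The reading therefore holds. Under these conditions, marizomib binds the caspase-like β1, trypsin-like β2 and chymotrypsin-like β5 sites, consistent with its β-lactone forming a covalent ester with Thr1, and 2.6 Å should allow her to model the adducts. With about 14-fold excess drug over sites, the map shows where it binds without ranking its preferences.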